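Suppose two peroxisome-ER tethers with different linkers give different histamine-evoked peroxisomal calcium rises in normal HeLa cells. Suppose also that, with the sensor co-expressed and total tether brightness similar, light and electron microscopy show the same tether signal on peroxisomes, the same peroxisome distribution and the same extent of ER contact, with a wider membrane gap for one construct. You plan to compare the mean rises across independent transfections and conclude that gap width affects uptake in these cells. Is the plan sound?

Start from what produces a reading. Histamine releases calcium from the ER, and ER tethering supports the resulting rise in peroxisomes. A construct could influence that rise through the amount of tether reaching peroxisomes, T, their position, P, the extent of contact, C, or the gap, g. Write the expected rise as

R = f(T, P, C, g).

The difference between constructs 1 and 2 is then

D = f(T₂, P₂, C₂, g₂) − f(T₁, P₁, C₁, g₁).

In general, D cannot be assigned to the gap. Qualitative evidence in HeLa cells shows that swapping a linker can also change targeting and gather peroxisomes near the nucleus. Equal expression does not guarantee equal bridging either. Trouble arises when several of these inputs move together and the gap gets all the credit.

Here the microscopy, done with the sensor present, gives T₁ = T₂, P₁ = P₂ and C₁ = C₂. Substituting leaves

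D = f(T, P, C, g₂) − f(T, P, C, g₁).

Only the gap differs, and it has been measured directly. The ordinary comparison therefore estimates the quantity you want, and you can carry it out as follows.

1. For each cell, subtract the baseline from the peak after 100 µM histamine in calcium-free buffer. Report the baseline too, and keep any rise after calcium readdition separate.
2. Average the rises for each construct within each independent transfection.
3. Subtract one construct's mean from the other's to get a difference, d, for each of the n rounds run side by side.
4. Estimate D as the mean of d. Its 95% confidence interval is D ± t × s/√n, where s is the standard deviation of d and t has n − 1 degrees of freedom.

ACBD5 depletion is unnecessary because the claim concerns normal cells. Go ahead with the plan, and if the interval excludes zero, attribute the difference to spacing.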